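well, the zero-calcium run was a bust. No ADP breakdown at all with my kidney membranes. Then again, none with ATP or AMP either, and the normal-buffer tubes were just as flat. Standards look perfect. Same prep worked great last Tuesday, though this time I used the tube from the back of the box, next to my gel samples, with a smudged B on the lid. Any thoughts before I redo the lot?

I suspect that B means "boiled", and you picked up a heat-killed control or one of your gel samples. No breakdown of any substrate in either buffer points to inactive material, and good standards make a detection problem unlikely. This run says nothing about calcium yet.

There are three causes worth considering, likeliest first:

- It was the wrong tube. Blue dye, persistent foam or a smell of reducing agent would suggest gel sample buffer, though plain boiled membranes may look normal. B could also mean "buffer" or "blank", so check Tuesday's notes and switch to a clearly labelled aliquot.
- Something common to all the reactions went wrong, such as omitted membranes, an unmixed suspension or EDTA in both buffers. Resuspend well and remake the buffers if in doubt.
- The aliquot died in storage. Complete loss of all three activities since last week would be surprising, but use one that hasn't been thawed before.

Before redoing the lot, run three tubes with ATP in normal buffer: a trusted aliquot, the B tube and no membranes. Use Tuesday's protein amount and sample at zero and your usual endpoint. If only the trusted aliquot works, retire B and carry on. If both are flat, repeat in fresh buffer, with apyrase as a positive control. Only make new membranes if apyrase works and yours still don't.

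For the real repeat, use about 1 mM EGTA in the zero-calcium buffer, and match pH and free magnesium between conditions. Magnesium also supports NTPDases, so ADP breakdown may well continue without calcium. An extra tube with EDTA in excess of your divalent cations, typically 5 mM, will show what cation removal looks like.

If B does turn out to be boiled membranes without sample buffer, relabel it and keep it as a negative control, well away from the active aliquots.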